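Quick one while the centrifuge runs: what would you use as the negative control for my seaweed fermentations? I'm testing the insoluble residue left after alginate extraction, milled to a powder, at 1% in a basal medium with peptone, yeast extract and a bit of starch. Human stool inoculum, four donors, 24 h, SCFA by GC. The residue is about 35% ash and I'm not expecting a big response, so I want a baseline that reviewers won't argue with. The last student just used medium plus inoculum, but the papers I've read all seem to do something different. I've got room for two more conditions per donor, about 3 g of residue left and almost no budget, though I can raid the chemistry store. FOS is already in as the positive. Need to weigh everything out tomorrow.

Keep medium plus inoculum as your baseline, and add an inert powder control, such as fine acid-washed silica or diatomaceous earth at 1%, in the same medium. Particles may modestly increase fermentation of the starch and peptone, perhaps by giving bacteria a surface to colonise, which could pass for a small response to your residue. This doesn't happen in every system, so check silica against the blank within each donor. Choose a particle size close to your powder's, since finer particles may stimulate more, then rinse it well with water and dry it overnight.

For the second slot, I'd use microcrystalline cellulose at 0.65%, matching the residue's organic matter. It's a familiar, poorly fermented comparator, although some donors do degrade it. If the residue beats both the blank and silica within donors, you have a good case that it is being fermented. If it only matches silica, you can't claim that.

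I wouldn't use ashed residue, because it consumes scarce material and ashing produces alkaline oxides and carbonates. Do check the starting and final pH, including in the silica bottles, since carbonate left from the extraction or alkali from the powder could change the buffering.

Assuming 10 mL cultures, triplicates for four donors need 1.2 g of residue. That leaves enough for two uninoculated bottles for the whole experiment, which will reveal any acids carried in with it. Take time-zero samples too, and report blank-corrected SCFA per gram of organic matter so the ash doesn't make the residue look less fermentable than it is.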